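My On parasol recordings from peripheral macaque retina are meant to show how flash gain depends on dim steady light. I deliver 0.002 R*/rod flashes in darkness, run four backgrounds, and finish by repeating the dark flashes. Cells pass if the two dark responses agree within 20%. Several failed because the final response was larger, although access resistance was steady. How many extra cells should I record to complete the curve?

The failing responses grew after the tissue had seen light. Weak responses are nonlinearly suppressed in darkness, and even backgrounds that barely bleach appear to ease that suppression afterward. Your rule may therefore be rejecting stable cells, so change it before adding more.

In fresh tissue, take every dark measurement first. Then give a fixed weak flash on about 0.05 R*/rod/s, where responses are linear, and repeat this after each test background. Exclude data when that response shifts persistently beyond its trial-to-trial uncertainty. Use only the opening dark block for dark normalization.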